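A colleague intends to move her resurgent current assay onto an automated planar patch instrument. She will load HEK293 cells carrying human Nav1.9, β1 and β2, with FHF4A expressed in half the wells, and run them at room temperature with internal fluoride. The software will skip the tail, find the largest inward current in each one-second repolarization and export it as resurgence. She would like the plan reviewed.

Change the export rule. In these cells, Nav1.9 develops a slow, sustained current even without FHF4A, so the software could score control wells as resurgent. The current that FHF4A adds is a brief hump within the first milliseconds.

Overlay normalized traces from both groups to find it. Search from 4 ms until just before the slow rise, a workable interval that may miss the true peak, and divide by the peak transient current at −30 mV. Subtracting the later current would understate the hump, so export its value after 990 ms in a separate column.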